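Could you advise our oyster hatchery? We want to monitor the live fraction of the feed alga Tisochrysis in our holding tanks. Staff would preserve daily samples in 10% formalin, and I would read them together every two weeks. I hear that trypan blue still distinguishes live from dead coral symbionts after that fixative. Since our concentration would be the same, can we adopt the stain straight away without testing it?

Please test it first. The effect is established for Symbiodiniaceae in 10% formalin, where cells preserved alive stay golden-brown and previously dead cells become blue. That is a good reason not to dismiss your preserved samples, but matching the fixative does not establish it for another alga.

Set up four suspensions: healthy Tisochrysis, heat-killed Tisochrysis, an equal mixture of those, and a fresh tank sample. Split each one. Stain one portion unfixed with 0.16% trypan blue for five minutes. Fix its partner, hold it for your full two weeks, and stain it the same way. Make eight hemocytometer counts of each portion, and calculate unstained cells divided by unstained plus blue cells.

You need clear separation between healthy and killed controls, together with agreement between partners. With both, adopt the stain, include fixed controls in every batch, and report an estimated fraction alive at fixation. Without both, use preserved samples only for total or intact counts. Growth checks will need unfixed algae either way. Keep measuring viability on fresh samples until the comparison passes.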